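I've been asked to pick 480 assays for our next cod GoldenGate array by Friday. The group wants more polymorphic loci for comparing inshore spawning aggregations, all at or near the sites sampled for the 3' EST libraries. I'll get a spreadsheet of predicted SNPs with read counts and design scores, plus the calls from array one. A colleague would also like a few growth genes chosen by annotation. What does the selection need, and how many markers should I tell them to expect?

My first instinct is to mark every contig that gave no marker as a bad bet, but that merges two different prospects. After a failed assay, another SNP on the contig gives a marker about half the time, much as on an untried contig, even though its assay fails a little more often. After a monomorphic result, the chance is about a third. That's known for one cod array in discovery and nearby populations, which matches our setting.

So I'll first keep SNPs with at least four reads and a minor allele frequency above 25%. Next I'll join the old calls to the contig names and tag them untried, failed or monomorphic. Untried and failed go into one pool at equal priority, and I'll make sure each failed contig gets a different SNP. At two assays per marker, 480 slots should give around 240. Anything from a monomorphic contig gets budgeted at three, and my colleague's annotation picks at nearer four, so I'll trim the forecast for those.

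Why the gap? Failure might be local to the oligo site, while the same erroneous reads or rare haplotype could underlie several predictions on one contig. That explanation is untested. Monomorphic contigs might instead just be shallow, with weak support for every candidate. If we accumulate roughly 150 assays per group, I could compare yields after matching depth, minor-allele read count and design score. A remaining gap would show that history adds information, though not why. If it vanished, I'd rank by those measures in future.

Neither explanation changes Friday's list, since the average ranking holds under both. I'll fill from untried and failed contigs, and take monomorphic ones only for genes we need or leftover space.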